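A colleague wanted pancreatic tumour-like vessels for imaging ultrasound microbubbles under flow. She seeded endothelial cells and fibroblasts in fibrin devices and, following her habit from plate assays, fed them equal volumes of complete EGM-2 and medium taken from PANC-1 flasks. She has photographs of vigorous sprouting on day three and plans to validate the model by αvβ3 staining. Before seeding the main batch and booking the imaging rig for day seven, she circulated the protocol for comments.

The main revision is to reduce the tumour-conditioned share to roughly one-third. Early sprouting does not guarantee usable vessels. With a share of half or greater, growth tends to continue into extreme forms that conduct flow erratically. Staining would be falsely reassuring, because αvβ3 goes on increasing at doses that spoil perfusion. The next batch should be prepared as follows.

1. Culture about one million tumour cells in 20 mL for five days, collect the liquid and remove debris.
2. Give newly seeded devices complete medium for 24 hours. Then exclude supplemental VEGF and FGF, in controls as well, to match the conditions under which one-third succeeded.
3. Beginning at 48 hours, make each 6 mL of feed from 2 mL conditioned medium and 4 mL fresh medium with the remaining supplements at 1.5 times their usual concentration.
4. Re-establish a level difference of about 10 mm daily, alternating direction, for interstitial flow of a few micrometres per second. Renew millilitre-scale reservoirs every two days. Much smaller ones may need renewing daily.
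5. At around 168 hours, verify that 70 kDa dextran traverses the network before introducing microbubbles.
6. Compare morphology with unconditioned devices. Look for winding, bulging vessels roughly 50% wider, with slightly greater coverage. Length and junction density may stay the same.
7. Lower the dose if the gel pulls free or dextran fails to pass. Some fragmentation near day five is insufficient reason by itself.

A small pilot should precede the booking. The evidence for this limit is qualitative and colorectal, so she should test pancreatic medium around and below one-third, with a matched cell-free preparation to reveal serum or base medium effects. She should also compare withdrawing and retaining VEGF and FGF, in both conditioned and plain devices, since retention supports perfusable unconditioned networks in some hands. The recipe to scale up is one that changes vessel shape and still perfuses consistently.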